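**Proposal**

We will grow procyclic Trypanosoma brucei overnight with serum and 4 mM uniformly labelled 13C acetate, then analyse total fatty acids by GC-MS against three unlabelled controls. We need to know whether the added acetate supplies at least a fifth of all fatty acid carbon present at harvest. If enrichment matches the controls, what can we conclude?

**Review**

This measurement combines new material with a large unlabelled reserve, an arrangement that can bury real activity. Calcium imaging of hair cells suffers similarly when an unresponsive bright region, probably trapped dye, masks dimming elsewhere. In these trypanosomes, fatty acids receive about as much acetate as sterols, as 14C reveals, yet stay at 13C background, probably because their pool is larger.

That misleads only when a share of the pool is read as an amount synthesised. The applicants are asking about the share itself, so old and scavenged molecules belong in their denominator. A contribution of one fifth would lift 13C from about 1.5% to around 20%, which could not be missed.

Proceed with GC-MS as written. A background reading would establish that added acetate supplies far less than a fifth of that carbon.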